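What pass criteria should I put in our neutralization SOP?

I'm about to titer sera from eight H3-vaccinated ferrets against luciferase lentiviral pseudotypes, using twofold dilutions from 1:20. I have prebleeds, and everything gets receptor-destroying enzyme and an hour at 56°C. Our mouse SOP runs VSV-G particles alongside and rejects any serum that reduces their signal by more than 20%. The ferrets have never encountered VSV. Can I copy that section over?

Best answer: That rule could make you discard good samples. VSV-G is reasonable for mice, but ferret sera can neutralize it without any VSV exposure, even after your enzyme and heat steps. You may see a dip at 1:20 that fades with dilution.

Get particles bearing RdPro, a modified envelope from the feline retrovirus RD114, and make them your first candidate. Before writing any cutoff, run both controls and your H3 target against several prebleeds and immune sera. Keep your usual cells, backbone and treatment, and include the whole dilution series.

Express each virus as 100 × (signal with serum − background) / (signal without serum − background). Keep a control that remains around 100% with no concentration trend, and take your tolerance from the no-serum replicates.

If VSV-G alone dips among the controls and the prebleeds spare H3, your titers stand. If both controls dip, look for toxicity or general inhibition. If prebleeds inhibit H3, consider leftover inhibitors or earlier exposure.

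Little is known about how common or strong this effect is, so RdPro has to pass your pilot too.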